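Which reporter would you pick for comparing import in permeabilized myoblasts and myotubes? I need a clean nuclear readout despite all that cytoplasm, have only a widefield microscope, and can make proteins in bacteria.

I'd use GST-GFP-NLS with the SV40 signal. It expresses well in bacteria, purifies on glutathione resin, and forms a dimer of about 110 kDa, so little enters or leaves nuclei passively.

1. Make a matching NLS mutant to measure background in each cell type. Gel filter both and spin before use.
2. Start with 0.5 µM reporter, 50% reticulocyte lysate and an energy mix at 30°C. Sample at 5, 10, 20 and 30 minutes, since plateaus can hide rate differences.
3. Wash three times and fix before imaging. Removing free reporter eliminates much of the widefield haze.
4. Measure mean intensity within DAPI masks and subtract the mutant control. Avoid relying on nuclear/cytoplasmic ratios, which myotube thickness will bias, and average the nuclei within each myotube.

Titrate digitonin separately for the two stages, checking that 70 kDa dextran enters the cytoplasm but not the nuclei. Pipette gently, because myotubes detach easily.

Try reporter alone on myotubes before making a large batch. If it sticks to the cytoplasm, add 0.01% Triton X-100 to the mix, a trace that can reduce sticking without opening nuclei. Tolerance in muscle cells at 30°C is uncertain, so repeat the dextran check in both stages after the full incubation, and use 10 mg/mL BSA instead if either leaks. If sticking persists, switch to MBP-GFP-NLS, which is monomeric and carries only one basic signal. If green autofluorescence is the problem, use a far-red dye on MBP-NLS. These all report importin α/β activity, so choose an M9 fusion if you also want transportin.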